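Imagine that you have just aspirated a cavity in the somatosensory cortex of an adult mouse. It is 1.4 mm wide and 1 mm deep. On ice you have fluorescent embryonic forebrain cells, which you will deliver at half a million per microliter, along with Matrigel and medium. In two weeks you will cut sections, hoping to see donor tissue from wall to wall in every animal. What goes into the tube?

Many of you will say half Matrigel, because a firm gel needs three to four milligrams per milliliter. I want you to start at one part Matrigel to four parts medium. That is only about two milligrams per milliliter, yet it sets and keeps the cells in. Perhaps the walls and the crowded cells hold it up, although that idea is untested.

Why not add a little extra for safety? Because at one to two, or one to three, you tend to get unpredictable sizes and gaps beside the host. Go to one to five and you should expect a smaller graft, possibly with more vessels.

So resuspend cold, rinse until the bleeding ends, and deliver pi times radius squared times depth, here about 1.5 microliters. Add roughly half a microliter as fluid is absorbed. Give it ten to thirty minutes before the coverslip goes on.

The evidence is thin, and labs disagree. Try one to three, four and five with your own lot, compare the fill, and check vessels against the opposite hemisphere.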